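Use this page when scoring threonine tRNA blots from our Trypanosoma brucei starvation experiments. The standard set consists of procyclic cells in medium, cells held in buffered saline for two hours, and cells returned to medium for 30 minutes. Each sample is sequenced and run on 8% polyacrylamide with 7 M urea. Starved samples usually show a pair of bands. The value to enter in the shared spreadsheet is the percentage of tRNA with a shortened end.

Scoring the lower band as shortened would record intact tRNA as damaged. Under these conditions, the form lacking CCA is the upper band, even though it has three fewer nucleotides.

1. Deacylate an aliquot and ligate an adapter using our tail-dependent splint. Only intact molecules should shift, so expect the lower band to be depleted. This step matters most because it identifies the end directly.
2. Inspect alkali-treated, unligated RNA. The upper band should remain, whereas a charging shift would collapse.
3. Hybridize with leader and trailer probes, which would reveal a precursor.
4. Compare all three conditions, because a trimmed band should arrive with starvation and recede on refeeding.
5. Count full, partial and missing tails in the reads, allowing for CCA being added after transcription. Compare trends only, since libraries are biased.
6. If steps 1, 4 and 5 agree, enter 100 × trimmed / (trimmed + intact). Omit the roughly 37-nucleotide band, which is a cleavage product.

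Repeat the assignment for any other tRNA or gel recipe, since the order may differ.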